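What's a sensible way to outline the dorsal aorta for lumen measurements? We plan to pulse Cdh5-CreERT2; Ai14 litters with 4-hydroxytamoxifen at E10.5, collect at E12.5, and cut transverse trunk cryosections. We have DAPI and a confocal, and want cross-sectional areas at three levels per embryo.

Best answer: People often worry that the drug disrupts delivery, but you're collecting long before birth.

Defining a structure by one label goes wrong when its neighbours share that label, as when markers for spinal glial progenitors also capture neurons in embryonic forebrain. In your embryos' placentas, that happens: sinusoidal giant cells and syncytiotrophoblast I, though not II, turn red, probably from Cdh5 expression. Maternal blood spaces then resemble fetal vessels.

That confusion requires trophoblast-lined channels, and the embryonic trunk has none. The aorta is anatomically unmistakable and lined by endothelium. Any labelled blood cells within it leave the position of its wall unchanged.

Just use tdTomato. Find the aorta ventral to the developing vertebral column, follow the inner edge of its red lining, and record the enclosed area at each level.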